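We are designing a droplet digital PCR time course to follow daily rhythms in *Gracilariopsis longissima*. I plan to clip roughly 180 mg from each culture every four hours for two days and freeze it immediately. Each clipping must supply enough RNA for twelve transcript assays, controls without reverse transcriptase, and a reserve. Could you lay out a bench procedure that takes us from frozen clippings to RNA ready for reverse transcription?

Build the procedure around phenol-free guanidine lysis and silica columns. It is tempting to use CTAB and lithium chloride on such a gelatinous extract, but in your species you would get several times less RNA and poorer integrity. Digital PCR cannot count molecules lost during extraction, and damaged templates can lower its counts.

The standard RNeasy Plant Mini kit is suitable. With this many time points, you may prefer the following homemade version, which performs comparably.

1. Prepare a lysis solution of 8 M guanidine hydrochloride, 20 mM MES and 20 mM EDTA.
2. Grind each clipping without letting it thaw. Vortex 150–200 mg of powder in 0.5 mL of the solution for one minute.
3. Pellet the debris for five minutes at 15,000 × g.
4. Transfer the liquid, mix in the same volume of absolute ethanol, and pass it through a silica RNA column.
5. Rinse the membrane once with 400 µL of 3 M sodium acetate and twice with 500 µL of 70% ethanol.
6. Spin off the remaining ethanol and collect the RNA in 20 µL of water.
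7. Digest with DNase as a precaution, and retain your controls without reverse transcriptase.

Avoid substituting QIAzol, which leaves the RNA less intact, or the PowerPlant kit, which recovers little.

The reason for CTAB's weak performance is still open. Trapping of RNA in swollen agar is one possibility only. The advantage may also vary with season or source, so try a few spare clippings before the time course. Look for upwards of 1 µg of clean RNA and a 28S/18S ratio no lower than 1.0. If they miss that mark, extract three equal portions of a single powder by each method to see which serves you better. If they meet it, run the entire series on columns.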